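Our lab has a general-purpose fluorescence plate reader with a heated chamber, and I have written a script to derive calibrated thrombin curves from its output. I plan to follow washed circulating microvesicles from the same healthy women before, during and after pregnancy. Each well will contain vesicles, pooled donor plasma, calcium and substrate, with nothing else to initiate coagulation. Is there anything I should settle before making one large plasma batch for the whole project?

Weak vesicles struggle to overcome plasma's tissue factor pathway inhibitor, whichever reader you use. Even without corn trypsin inhibitor or added phospholipid, expect erratic, unfinished curves that your script cannot repair. Leave both out, and neutralize the pathway inhibitor with antibodies, starting at 100 µg/mL for 15 minutes at 37°C, including in calibrator plasma. Collect the batch in citrate tubes selected for low contact activation to keep blanks flat. Tube choice is less well established, so first confirm that treated blanks stay flat for 90 minutes while nonpregnant samples finish.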